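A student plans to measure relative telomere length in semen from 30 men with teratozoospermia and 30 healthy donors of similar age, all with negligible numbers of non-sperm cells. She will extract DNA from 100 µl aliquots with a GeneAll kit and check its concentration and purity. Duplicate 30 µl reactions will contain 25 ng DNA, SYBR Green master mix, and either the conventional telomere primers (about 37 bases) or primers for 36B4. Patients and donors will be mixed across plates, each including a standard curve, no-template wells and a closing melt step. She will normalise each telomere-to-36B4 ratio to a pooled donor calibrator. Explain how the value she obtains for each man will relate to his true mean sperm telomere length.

Her ratio compares telomeric repeat signal with single-copy gene signal, so DNA input and haploidy cancel. What matters is whether anything else affects the two targets unequally between a man's sample and the donor pool.

Primer dimers or contaminating DNA would add signal that the calibrator would not cancel exactly. However, the conventional primers carry deliberate mismatches that suppress dimer extension, and 25 ng of sperm DNA supplies abundant telomeric template. Background would need to appear within about three or four cycles of the samples to contribute 10%, whereas ten cycles later it contributes roughly 0.1%. Her no-template wells will show that margin, with the melt as a supporting check. Somatic DNA is negligible here.

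Extraction could also differ, because abnormal sperm often have looser protamine packing, and partial lysis might recover telomeric and 36B4 DNA unequally. That would require substantially incomplete digestion, which a sperm-appropriate lysis with DTT and proteinase K prevents. She should make sure her kit protocol includes these, and can compare her yields with roughly 3 pg per sperm. Remaining efficiency and plate differences are addressed by her standard curves and mixed layout.

Each man's value should therefore be approximately proportional to his true mean sperm telomere length, expressed relative to the donor pool. A value of 0.8 means about 20% less telomeric sequence per genome than the pool, with measurement noise of roughly 5 to 15%. It supports the group comparison, but gives neither kilobases nor the proportion of very short telomeres.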